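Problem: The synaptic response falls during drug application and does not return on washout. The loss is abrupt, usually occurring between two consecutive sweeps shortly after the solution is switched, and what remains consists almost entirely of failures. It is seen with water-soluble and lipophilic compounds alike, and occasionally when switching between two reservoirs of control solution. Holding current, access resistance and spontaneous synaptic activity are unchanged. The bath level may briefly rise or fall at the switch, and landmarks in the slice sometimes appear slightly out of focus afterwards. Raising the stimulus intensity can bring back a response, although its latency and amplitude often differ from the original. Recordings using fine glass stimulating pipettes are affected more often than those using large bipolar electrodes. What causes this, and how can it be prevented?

The likeliest cause is movement of the slice relative to the stimulating electrode. Switching solutions changes the flow or bath level, the tissue shifts, and the electrode no longer excites the same axons. A fine pipette may recruit only one or a few fibres, so a few micrometres is enough. Stronger stimulation then recruits different fibres, explaining the altered latency and amplitude, while the unchanged spontaneous activity and losses with control solution argue against a drug effect.

Less often, an air bubble lodges at the stimulating tip or interrupts the current path. To tell these apart, compare the tip position with an image taken during baseline and inspect the stimulus artefact. Displaced landmarks indicate movement, whereas an abruptly altered artefact or a stimulator compliance warning suggests an electrical fault.

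To prevent it:

1. Match the flow from all reservoirs, typically at about 2 ml/min, by equalising their heights and fluid levels or using one pump downstream of the valve.
2. Prime every line, fit a bubble trap and never let a reservoir run dry. Keep solutions at the same temperature, since cold solution releases gas in an inline heater.
3. Adjust the outflow to hold a constant bath level without intermittent slurping, and keep the stimulus return wire well submerged.
4. Secure the slice with a well-fitting harp, with threads on either side of the recording area, or mount it on a poly-L-lysine-coated coverslip.
5. Clamp the stimulating pipette firmly, keep its tip within the tissue, and ensure that neither tubing nor cables pull on it or the chamber.
6. Make a sham switch between control reservoirs during every baseline, and proceed only if the response survives.

If the problem persists, avoid switching by adding concentrated drug to a single recirculating reservoir, or use a larger electrode when single-fibre stimulation is unnecessary. Exclude affected recordings rather than raising the stimulus and continuing, because the recovered response cannot be compared with the original baseline.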